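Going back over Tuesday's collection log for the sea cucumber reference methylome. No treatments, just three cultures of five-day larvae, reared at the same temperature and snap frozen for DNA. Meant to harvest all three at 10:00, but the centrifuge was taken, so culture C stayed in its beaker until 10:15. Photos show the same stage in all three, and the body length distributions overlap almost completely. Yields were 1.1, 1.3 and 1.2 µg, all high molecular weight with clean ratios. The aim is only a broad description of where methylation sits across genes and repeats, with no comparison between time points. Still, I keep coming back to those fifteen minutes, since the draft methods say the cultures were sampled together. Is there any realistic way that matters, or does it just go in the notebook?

It just goes in the notebook. Fifteen minutes is about 0.2% of a five-day larva's life, and there's no realistic way it would change where methylation sits across genes and repeats, especially with stage and size matching. I'll change the methods to "all three cultures were harvested within 15 minutes of one another" and carry on with the libraries.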